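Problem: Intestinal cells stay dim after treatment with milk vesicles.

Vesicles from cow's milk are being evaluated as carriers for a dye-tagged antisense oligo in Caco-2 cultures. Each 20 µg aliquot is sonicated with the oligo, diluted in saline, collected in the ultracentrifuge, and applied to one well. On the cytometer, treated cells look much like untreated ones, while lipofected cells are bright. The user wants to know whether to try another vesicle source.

The telling detail is that just 20 µg of vesicles went through an ultracentrifuge after loading. At that scale, a single run can leave almost no vesicle-bound fluorescence, so a useful carrier looks inert. Poor pellet recovery is the likely reason, though cargo may also escape.

Remedy: Keep the source and drop the spin. Load the aliquot with 1 nmol of oligo in 20 µL of DMEM, and put all of it on the cells in a final 250 µL of medium containing vesicle-depleted serum. Treat comparison wells with vesicle-free oligo at the same 4 µM. Match the input, since most oligo probably never loads. Wash the cells at four hours, measure them, and subtract the comparison wells' fluorescence. If little remains, titrate the vesicle dose.

Confirmation: Support for this diagnosis is limited and may not extend to milk vesicles. Bind pre-spin and post-spin samples to 4 µm aldehyde/sulfate latex beads, making sure oligo alone leaves the beads dark. If a vesicle marker fades along with the oligo, suspect lost vesicles.

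Exception: If the naked oligo enters these cells readily, you do need purification. Scale up and verify recovery first.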